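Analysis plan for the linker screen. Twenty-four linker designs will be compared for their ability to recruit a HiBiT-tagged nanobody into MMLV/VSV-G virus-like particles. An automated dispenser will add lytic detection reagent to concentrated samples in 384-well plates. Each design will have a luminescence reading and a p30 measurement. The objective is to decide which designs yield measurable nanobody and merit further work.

Hits will be judged against three independent, identically processed preparations containing untagged nanobody, included on every plate. Particles alone can generate signal that buffer and untransfected medium miss, so those blanks could pass failed designs.

Using buffer-subtracted readings in the linear range, we will scale each untagged reading to the design's p30 input and subtract their mean from the design's reading. The remainder must exceed three standard deviations of the scaled controls before it is quantified or ranked. All other designs will be listed as undetected above particle background.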